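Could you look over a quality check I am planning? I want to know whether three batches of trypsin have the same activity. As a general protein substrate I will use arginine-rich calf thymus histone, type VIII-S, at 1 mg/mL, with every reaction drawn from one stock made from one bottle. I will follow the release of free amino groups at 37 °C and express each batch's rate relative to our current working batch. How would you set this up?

An ordinary comparison of initial rates will do the job.

The makeup of VIII-S matters when someone calls it H3, calculates an H3 molarity from its weight, or assigns its effects to H3. By tryptic LC-MS/MS, it consists largely of H4 and H2 variants, with H3 a minor constituent. You only need something for trypsin to cut, and your single stock presents the same proteins to every batch. Your comparison holds whichever histone predominates.

Freeze the stock in single-use aliquots. Dilute the enzyme batches to equal protein concentrations and assay them side by side in triplicate, using one buffer free of primary amines. Include substrate-only and enzyme-only blanks. Take several early samples, fit the linear part of each blank-corrected curve, and confirm that halving the enzyme roughly halves the slope. Then divide each batch's slope by that of your working batch.

Record the substrate as type VIII-S histone at 1 mg/mL, with its lot number, and go ahead without analyzing its composition.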